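Dear colleague,

A quick look at a mutant's biofilm can persuade you that it still sticks reasonably well. Yet under gentle flow, cells that have merely dropped onto the glass stay there and take up stain. Until you flush the chamber harder, a severe attachment defect can seem mild.

People who purify photosynthetic complexes face something similar. Stray pigment travels with the complex and absorbs light alongside the built-in pigments. Unequal carryover between samples then looks like a structural difference, until a further gentle separation removes it. Neither instrument knows which material is part of the object and which is just keeping it company. That brings me to your plan.

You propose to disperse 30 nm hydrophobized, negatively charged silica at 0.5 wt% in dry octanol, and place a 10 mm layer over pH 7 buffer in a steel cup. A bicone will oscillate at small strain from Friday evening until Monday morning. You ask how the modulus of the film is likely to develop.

Your bicone is equally undiscriminating. The adsorbed layer is your biofilm, and anything falling from the oil is your loose cells. I expect a modulus still climbing on Monday, which you could easily misread as slow adsorption even though the interface, usually negative itself, can repel these particles.

Single particles sink only about 8 micrometers a day, but water entering octanol appears to let them form much faster aggregates. Losing a fifth of your silica, which can happen in a day, would deposit roughly 200 monolayers. You cannot rinse or repurify this interface, so you must find out when the deposit arrives.

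Please don't count on presaturation, which may bring it sooner. Leave dispersions in dry, partly wet and saturated oil, and dry oil over buffer, for a whole weekend, in steel and at the same depth. Sample for haze and supernatant concentration. If wetter oil settles faster, keep your dry start and interpret only the hours before appreciable deposition. Before calling even that signal a film, look for a fall in pendant drop tension against a blank, with positive particles as a control.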